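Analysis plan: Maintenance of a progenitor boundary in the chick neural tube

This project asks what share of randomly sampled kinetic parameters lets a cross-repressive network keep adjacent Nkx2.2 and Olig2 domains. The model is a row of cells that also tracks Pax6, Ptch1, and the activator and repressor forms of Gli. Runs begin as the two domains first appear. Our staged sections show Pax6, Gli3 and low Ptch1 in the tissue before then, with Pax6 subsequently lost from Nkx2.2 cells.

Each parameter set will receive its own starting background. Seeding the two domains in otherwise blank cells would briefly remove Pax6 and Gli repressor, allowing Nkx2.2 to spread and lock in. We would then discard parameters that could have maintained the boundary.

We will isolate the Pax6, Gli and Ptch1 equations in a single cell, with Shh, Olig2 and Nkx2.2 at zero, and set their derivatives to zero. A root finder will supply the solution, since an integration endpoint is unreliable if the subnetwork oscillates. Several initial guesses will be used to check uniqueness. The resulting levels will go into every cell where the sections support expression, with Pax6 left at zero in Nkx2.2 cells. We will then seed each domain's marker at its scaled maximum of 1. Species not yet expressed will remain at zero.

This choice can shift success several-fold in a segmentation model, but its effect here is unknown. We will therefore also run the same sets from the blank background and publish both fractions, noting that equilibration is an approximation that begins closer to the target.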